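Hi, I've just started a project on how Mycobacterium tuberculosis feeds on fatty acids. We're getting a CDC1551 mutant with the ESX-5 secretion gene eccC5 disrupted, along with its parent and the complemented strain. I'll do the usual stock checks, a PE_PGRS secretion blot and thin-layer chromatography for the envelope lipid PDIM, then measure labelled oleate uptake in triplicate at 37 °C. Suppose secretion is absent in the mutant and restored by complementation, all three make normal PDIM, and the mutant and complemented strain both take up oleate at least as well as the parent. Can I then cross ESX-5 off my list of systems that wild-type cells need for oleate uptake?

Normal uptake in a mutant can mean that the missing system was never needed, but it can also mean that the cells have found a way around it. It helps to see which explanations your checks would exclude. One is that the disruption leaves ESX-5 working. Losing PE_PGRS secretion and regaining it on complementation argues well against that.

Another is that the envelope has become leaky, letting oleate enter without its usual route. Loss of PDIM is a common cause of this in laboratory cultures, so your chromatography is worthwhile. However, normal PDIM excludes only that cause. Changes in other envelope lipids or proteins could increase permeability without showing on your plate.

This matters here because the core ESX-5 machinery is generally needed for M. tuberculosis to grow, probably in part because its substrates help nutrients cross the outer membrane. A mutant that grows without it may therefore have survived through a compensating change. The very process of isolating your strain could have selected cells that bypass the function you want to test.

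Complementation sounds as though it should settle this, but the complemented strain was made from the mutant and inherits any other changes it carries. Restoring eccC5 would restore secretion while leaving the bypass in place. Both strains would then take up oleate as well as the parent, or better, exactly as you describe. Triplicates would reproduce that result faithfully. To separate the explanations, you need to remove ESX-5 from cells that have had no time to adapt.

No, keep ESX-5 on your list. Your result would show that this particular strain can take up oleate without it. A compensating envelope change is unproven, but I consider it a substantial risk. Test the wild-type requirement by inducibly knocking down eccC5 in the PDIM-positive parent, measuring uptake against uninduced cells once secretion has fallen but before growth or viability declines.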